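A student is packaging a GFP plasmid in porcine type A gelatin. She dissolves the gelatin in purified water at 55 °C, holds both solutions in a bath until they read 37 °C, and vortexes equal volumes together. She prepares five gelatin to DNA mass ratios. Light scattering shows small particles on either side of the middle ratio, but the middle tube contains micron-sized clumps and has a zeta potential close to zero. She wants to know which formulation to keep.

**Question 1. Could heat explain the clumps?**

No. Heat causes trouble when plasmid meets gelatin that is still near 55 °C, which tends to give particles at least twice as large and much less uniform. Her solutions were both at 37 °C when they met. The earlier heating only dissolved the powder, so she can leave her temperatures as they are.

**Question 2. How should she interpret the middle tube?**

The ordinary reading for a colloid is right. Positively charged gelatin has almost exactly balanced the negative DNA, as the zeta potential shows. With little repulsion left between them, the complexes stick together.

**Question 3. Which formulation should she carry forward?**

She should take a measured ratio a little above or below neutrality, favoring a diameter of 150–200 nm and a polydispersity index around 0.2, and confirm it with a fresh batch. She should not average two good ratios, because the value between them may be the very one that clumps.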